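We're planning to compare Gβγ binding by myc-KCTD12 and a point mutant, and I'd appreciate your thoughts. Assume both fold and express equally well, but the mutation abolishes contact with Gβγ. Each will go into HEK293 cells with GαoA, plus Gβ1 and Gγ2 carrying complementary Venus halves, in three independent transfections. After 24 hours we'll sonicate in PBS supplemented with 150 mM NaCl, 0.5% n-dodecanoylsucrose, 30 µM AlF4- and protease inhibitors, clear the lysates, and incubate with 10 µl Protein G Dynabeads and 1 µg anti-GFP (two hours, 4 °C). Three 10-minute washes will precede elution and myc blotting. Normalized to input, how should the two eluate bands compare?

The Venus halves reassemble when Gβ1 pairs with Gγ2, so anti-GFP beads collect the dimer and its partners. AlF4- activates GαoA, favouring release of Gβγ and exposing the surface that KCTD12 binds. The mild nonionic detergent and roughly 300 mM salt should preserve that association while limiting nonspecific sticking. Because KCTD12 oligomerizes, the mutant could in principle ride along with endogenous KCTDs, but these should be scarce beside the overexpressed protein.

Normalized to input, wild-type KCTD12 should therefore give a clear myc band in all three transfections, while the mutant band should be faint or absent, close to bead background.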